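Chromatin immunoprecipitation is intended to show how well a protein occupies DNA. When the cofactors CBP and p300 are degraded, however, an inducible transgene can yield more of that protein. The excess possibly offsets weakened binding, leaving the cofactors apparently irrelevant.

Locomotor scoring is intended to show how much spinal tissue survives injury. Alpha-synuclein knockout mice can score poorly with more fibres spared, probably because too little dopamine drive reaches them. By different routes, each manipulation alters something that the assay assumes constant.

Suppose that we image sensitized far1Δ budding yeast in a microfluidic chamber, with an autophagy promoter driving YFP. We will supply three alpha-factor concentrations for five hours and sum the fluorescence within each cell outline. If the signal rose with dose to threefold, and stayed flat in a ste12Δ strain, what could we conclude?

Our assumed constant, corresponding to protein abundance or dopamine drive, is the reporter accumulated per unit of promoter activity. Pheromone changes it. By flow cytometry, such strains hold three- to fourfold more reporter per cell regardless of promoter, even though they do not arrest. That increase is also dose-dependent and requires Ste12. Summed image intensity probably includes it, so we could conclude that cells brighten, but not that mating signals regulate this promoter.

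For that claim, image matched PGK1 and TDH3 reporters and reporter-free cells at every dose. Subtract autofluorescence, then divide the test fold change by the constitutive one. Since this microscope provides no side scatter, also run parallel cultures through a cytometer, divide fluorescence by linear side scatter, and check that control ratios approach one. Only a rise that survives correction suggests induction, which should then be confirmed by mRNA.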